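Can an assay pass its controls and still miss its target? Peptide released by leaky E. coli in stirred tanks can be almost invisible after acid extraction, while pure peptide added to the sample shows up clearly. The real product is probably wrapped in membrane vesicles. Success with an exposed target says little about a sheltered one.

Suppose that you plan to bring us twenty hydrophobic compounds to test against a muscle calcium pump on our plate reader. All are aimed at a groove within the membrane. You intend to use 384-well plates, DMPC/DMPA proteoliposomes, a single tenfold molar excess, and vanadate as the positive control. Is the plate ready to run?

Vanadate acts from water, so, like the added peptide, it tests the readout while bypassing the obstacle. Your groove is the sheltered target, and good inhibitors could be scored as failures on an apparently valid plate. Detergent rescues the peptide assay, but would dismantle yours.

We suspect this because a membrane-entering inhibitor of one bacterial transporter needs roughly 300-fold excess in DMPC/DMPA and just tenfold in native-like POPE/POPG, possibly reflecting unequal penetration. Whether your pump behaves similarly needs a pilot.

Bring your liposomes and a second batch modelled on the pump's own membrane, with the same lipid-to-protein ratio. We will titrate a known membrane-entering inhibitor from equimolar to at least 300-fold in each, with one hour's preincubation and separate solvent controls. Run your twenty compounds in whichever mixture keeps the pump active and responds at a low dose.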